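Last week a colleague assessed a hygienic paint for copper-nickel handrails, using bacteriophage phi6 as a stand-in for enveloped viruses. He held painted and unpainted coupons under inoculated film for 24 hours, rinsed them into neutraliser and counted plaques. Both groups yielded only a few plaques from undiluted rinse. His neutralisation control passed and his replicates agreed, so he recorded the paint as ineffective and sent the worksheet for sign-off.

The bench work looks careful, but the verdict does not follow. Nearly all the phage disappeared from the reference coupons, leaving the paint no room to show an improvement. Copper alloys are often antiviral, and even a seemingly passive support can be active: stainless-steel filter can lower recovery of coronavirus OC43 by some four to five orders of magnitude over a wet day. His data cannot distinguish an active metal from phage that simply decayed. I would ask for the following before signing.

Most importantly, he should repeat the assay with three or more empty sterile plastic dishes that receive the same inoculum, film, incubation and rinse. He should also rinse additional unpainted coupons immediately for a baseline.

Next, he should convert the counts to mean log₁₀ titres per cm² and report four differences. Baseline minus plastic is background decay. Plastic minus unpainted is the alloy's activity. Plastic minus painted is the finished article's activity. Unpainted minus painted is the conventional reduction.

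He should then check absolute recovery against the detection limit and his protocol's minimum for incubated controls. Plentiful phage on plastic with little on bare metal implicates the alloy. Little on either calls for a shorter exposure.

If the alloy is active, he should pipette 75 µL onto painted and unpainted 2.5 cm squares and onto plastic, leave them open in a safety cabinet until dry, about three hours, then rinse and count. The paint earns credit for the conventional reduction only if bare metal stays close to plastic. Support for drying comes from one steel filter, and copper-nickel may well remain active. In that case he can try briefer contact or state that the paint's share is undetermined.

Finally, the report should identify plastic minus painted as a non-standard figure that may include exposed metal and retained phage. A painted rail could be antiviral and still perform worse than a bare one.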